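Anyone delivering genes would assume that a vector with two listed receptors can manage with either. Yet vectors coated with the baboon envelope BaEV barely enter human cells carrying only ASCT1. A dose calibrated on ordinary cells mostly reflects the better receptor, ASCT2, and so overpredicts delivery. A calibration carries the advantages of whatever it was measured on.

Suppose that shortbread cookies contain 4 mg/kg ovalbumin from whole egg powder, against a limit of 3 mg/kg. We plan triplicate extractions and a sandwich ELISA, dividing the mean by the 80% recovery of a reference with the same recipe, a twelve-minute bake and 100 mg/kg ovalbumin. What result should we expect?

Here too, a factor from one class of material is applied to another, which it will make seem more like the first. The rich reference corresponds to the ordinary cells, and the trace sample to the poorly entered ones. Analogy cannot supply the direction, but egg recovery from cookies can fall, for unknown reasons, to 35–40% at trace levels. If our kit and recipe behave that way, expect something like a reading of 1.5, corrected to 1.9, and a false pass, however well the triplicates agree.

Recovery must be measured near the limit. Add egg before baking to give 0, 1.5, 3, 6 and 15 mg/kg ovalbumin in the finished cookies. Extract these alongside the samples, and interpolate between the two references whose readings enclose the sample's.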